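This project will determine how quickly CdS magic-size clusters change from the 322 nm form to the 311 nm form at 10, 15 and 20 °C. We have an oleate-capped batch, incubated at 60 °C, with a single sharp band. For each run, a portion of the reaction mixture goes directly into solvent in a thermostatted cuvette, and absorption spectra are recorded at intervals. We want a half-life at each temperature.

The natural first choice is to use the existing oleate batch and follow its two bands, and that is what we will do. Oleate becomes a concern when clusters are purified into powder for structural analysis, because the workup can create ordinary quantum dots that make the particles appear larger and more ordered. That calls for synthesis with phenylacetate. Our samples pass straight from flask to cuvette, with no precipitation or washing, so there is no reason to change ligand.

We will keep solvent and dilution constant and record a starting spectrum for every run. A pilot run will set the sampling interval, since the half-life at 15 °C could be under an hour or a couple of days. We will fit each spectrum as a sum of the two isomers' spectra and report the time at which the 322 nm contribution has halved.

Laboratories report differing behavior for these clusters, so we will confirm that one band grows as the other fades and that nothing appears at longer wavelengths.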